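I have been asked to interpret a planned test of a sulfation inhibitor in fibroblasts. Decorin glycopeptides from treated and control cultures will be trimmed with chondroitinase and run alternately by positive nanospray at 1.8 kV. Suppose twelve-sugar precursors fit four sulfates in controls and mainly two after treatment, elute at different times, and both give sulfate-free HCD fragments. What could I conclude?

Two readings of the same molecule would disagree, with a destructive operation between them. Such an operation can erase a real difference by reducing everything to the same stripped product. That doesn't discredit the earlier reading, which probably involved too little energy to do comparable harm.

Here HCD is the eraser. From the fragments alone I would wrongly call the inhibitor ineffective. I would lose the finding just as surely by declaring all positive-mode sulfate counts unreliable.

For these glycopeptides, extensive sulfate loss belongs to fragmentation, and loss in a gentle source appears limited. The controls would support that, since four sulfates on four GalNAc residues is about what decorin should carry near the linker. The different retention times matter too, because a species made in the source would elute with its parent.

I could therefore conclude that treatment lowers sulfation on this part of the chain, without adding a negative-mode run. I would establish peptide identity from at least three b/y ions, and report totals from MS1 compositions matching within 10 ppm. Before quoting proportions, I would overlay traces 79.9568 Da apart and flag any lighter signal that exactly follows a heavier one.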